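What else makes your score go up?

Fly biologists use convoluted cell outlines as evidence that a knockdown disturbs shape. Convolution also increases with area, so DIAP1, a survival protein that can enlarge gut stem cells for reasons still unknown, can create an apparent defect.

Attention researchers measure learning by how much less a distractor slows people when it occupies its usual position. Those who are slowed most have most to gain, so distractibility can masquerade as learning. Each measure gives certain subjects a head start.

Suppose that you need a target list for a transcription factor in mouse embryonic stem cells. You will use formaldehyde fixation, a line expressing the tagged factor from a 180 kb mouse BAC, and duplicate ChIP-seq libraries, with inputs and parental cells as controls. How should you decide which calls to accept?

One region has a head start here, and may score well for that alone. Extra copies of the cloned interval, like extra area or distractibility, could make it stand out, turning bystander genes into apparent targets. In flies, suspect peaks can crowd that entire interval despite controls, probably because of dosage. Treat this as a possibility in mouse cells, and exclude by default.

1. Locate the clone's ends in your assembly.
2. Check for excess calls against equally long flanking windows.
3. Set aside every peak between the ends, however significant.
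4. Derive the motif from the remaining peaks.
5. Restore peaks singly on independent evidence, such as a strong motif near a distinct summit, before assigning genes.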